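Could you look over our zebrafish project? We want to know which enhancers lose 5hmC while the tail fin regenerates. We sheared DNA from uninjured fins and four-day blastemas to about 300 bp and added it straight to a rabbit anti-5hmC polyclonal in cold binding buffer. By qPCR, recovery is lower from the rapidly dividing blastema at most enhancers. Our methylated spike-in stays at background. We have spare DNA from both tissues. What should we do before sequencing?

First find out whether the blastema has less hmC or just less visible hmC. Your DNA was double-stranded, and replication puts unmodified C opposite existing hmC. An antibody can recognize hmC/mC and hmC/hmC at a CpG while scarcely binding hmC/C, even at high concentration. That could exaggerate your decline. The spike-in would still look clean, since mC can support binding to hmC without attracting antibody alone.

This behaviour has little documentation beyond a single polyclonal and synthetic probes, so test your own vial.

Take a short stretch of one enhancer containing a single CpG and prepare it as C/C, mC/mC, hmC/C, hmC/mC and hmC/hmC. Label one strand and anneal with a surplus of the other, so that free labelled strand cannot create a false shift. Run single-stranded hmC DNA too, to distinguish an inactive antibody from one that fails on duplexes.

Start with roughly 0.75 nM probe, a few micromolar nonspecific competitor duplex, and antibody at 1:100 and 1:200. After a night at 4°C, separate on a cold native gel. Extend the dilution series and plot shifted/(shifted + free).

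The curves that matter most are hmC/mC and hmC/C, because their hmC content is equal. If they separate while mC/mC stays near baseline, your recoveries probably mix hmC abundance with partner identity.

For your question, I would sequence fresh immunoprecipitations of fully denatured DNA, with IgG controls for both tissues. You give up dyad information, but the opposite strand can no longer distort the comparison.

Should you later want hmC/mC itself, capture native DNA with the K109T/V122A/S134N variant of the MECP2 methyl-CpG-binding domain. Its margin over plentiful mC/mC is only around tenfold, so include an aliquot treated with T4 β-glucosyltransferase. True hmC/mC capture should be blocked, and any surviving peaks may be background.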